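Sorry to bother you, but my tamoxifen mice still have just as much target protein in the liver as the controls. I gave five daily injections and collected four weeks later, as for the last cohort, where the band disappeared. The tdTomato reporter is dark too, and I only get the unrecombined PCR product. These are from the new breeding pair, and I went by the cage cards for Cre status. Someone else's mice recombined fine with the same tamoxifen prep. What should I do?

Genotype these mice and both parents for Cre, because they most likely don't carry it. A dark reporter and an unrecombined allele mean Cre never acted, and the tamoxifen worked for someone else. A card could be wrong, or a parent assumed to be homozygous could have only one copy.

You can use the liver DNA you already have, with a mouse from the last cohort as a positive control and an internal control band. Use primers specific to your driver if possible, since generic Cre primers would also pick up the wrong CreER line.

If Cre is missing but one parent carries it, keep the pair and choose pups by PCR. If neither does, or it's the wrong driver, set up a new pair with a confirmed carrier. Check the floxed allele and reporter at the same time, and keep any Cre-negative samples as tamoxifen-treated controls.

If the right Cre is there, compare your dose and injection technique with your colleague's (about 75 mg/kg daily is typical) and check liver CreER expression. Then dose two or three confirmed carriers and look for tdTomato a week later before committing another cohort.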